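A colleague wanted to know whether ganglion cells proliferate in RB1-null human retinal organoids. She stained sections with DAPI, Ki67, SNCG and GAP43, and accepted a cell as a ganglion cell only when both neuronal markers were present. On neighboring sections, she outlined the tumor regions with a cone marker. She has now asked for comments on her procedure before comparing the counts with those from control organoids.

These slides cannot settle her question. Dividing cone precursors in this tissue can express both SNCG and GAP43, so ganglion cells may appear to multiply while their share actually falls. The neighboring outlines cannot identify individual counted cells.

She should restain, replacing GAP43 with a cone marker such as CRX, after checking that it labels tumor cells and spares control ganglion cells. Using z-stacks, she should count SNCG-positive, cone-negative cells as candidate neurons and tally double-positive cells separately. Her cycling fraction is then Ki67-positive candidates divided by all candidates.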